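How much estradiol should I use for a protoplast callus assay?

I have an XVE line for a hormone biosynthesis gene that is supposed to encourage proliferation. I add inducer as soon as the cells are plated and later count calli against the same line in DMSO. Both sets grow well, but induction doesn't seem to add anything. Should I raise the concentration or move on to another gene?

Before doing either, find out whether your DMSO wells already beat wild type. XVE lines can express a little transgene without estradiol, and with a hormone enzyme that trickle may deliver the whole benefit. Your current comparison only asks whether still more expression helps. Raising the dose could take you past the optimum.

Prepare wild-type and transgenic cells side by side at the same density. Run both untreated, with vehicle, and with 0.1, 1 and 5 µM estradiol, keeping solvent equal in the treated wells. Drop the top dose if cells are scarce. Also try adding the series just before your cells first divide, as plating may be too early. That timing advice has only a small evidence base, so keep both times.

Do three separate preps, include prep as a block, and test line against wild type within each treatment, with multiple-test correction.

If the line wins without estradiol, look for elevated transcript by RT-qPCR and repeat with an independent transformant. Healthier protoplasts or an insertion effect could otherwise give you the same picture.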